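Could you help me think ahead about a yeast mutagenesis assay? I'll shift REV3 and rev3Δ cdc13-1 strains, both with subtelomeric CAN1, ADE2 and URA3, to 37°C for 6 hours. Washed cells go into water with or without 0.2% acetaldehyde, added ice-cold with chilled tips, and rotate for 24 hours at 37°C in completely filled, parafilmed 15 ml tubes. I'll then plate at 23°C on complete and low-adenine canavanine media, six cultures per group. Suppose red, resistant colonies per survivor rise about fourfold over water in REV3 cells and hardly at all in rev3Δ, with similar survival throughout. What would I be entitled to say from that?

At 37°C, cdc13-1 telomeres uncap and are resected, leaving the subtelomeric reporters single-stranded. Lesions there have no complementary strand for excision repair, so they must be bypassed when the DNA is restored at 23°C. Red, canavanine-resistant colonies have lost both ADE2 and CAN1 function, as expected from clustered mutations in that stretch.

Acetaldehyde boils at about 20°C, so it is natural to wonder how much remains during a day at 37°C. But chilled handling limits loss during pipetting, and a full, sealed tube leaves almost no headspace for it to enter. Any remaining leakage would affect both strains alike and tend to shrink the response. It could not produce a fourfold rise in one genotype alone, and that rise would itself show that an effective dose reached the cells.

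The water controls account for mutations caused by uncapping and the long incubation. Similar survival argues against the rev3Δ result arising because damaged cells simply died, and six cultures per group should resolve a fourfold change with ordinary scatter. Compare the treatment effect directly between genotypes when you analyse it.

You would be entitled to say that acetaldehyde, applied at 0.2%, raises the frequency of CAN1 ADE2 double mutants about fourfold in this single-stranded DNA reporter, and that most or all of the increase requires Rev3, consistent with error-prone bypass of acetaldehyde lesions by polymerase ζ.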